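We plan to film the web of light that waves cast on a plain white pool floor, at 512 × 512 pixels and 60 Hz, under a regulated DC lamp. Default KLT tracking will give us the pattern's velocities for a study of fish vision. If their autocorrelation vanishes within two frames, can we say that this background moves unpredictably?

Mains flicker is the obvious worry, but your DC lamp removes it. Less obvious is that you are following one element among many that look alike, all of them stretching and merging. Tracks on such patterns can skip abruptly, probably by latching onto the wrong element.

Water ripples produce these skips, and I suspect that your bright loops will too. Each skip contributes a velocity unrelated to those around it, pulling the autocorrelation down. You could end up calling a background unpredictable when a fish could follow it easily.

Before concluding anything, retrack a clip with the window widened from 31 to 129 pixels, so that it covers many loops, and the pyramid cut from three levels to one. Set the forward-backward tolerance near 8 pixels, as tight tolerances can remove most tracks on water. These settings are unproven for light patterns, so try 31 and 65 too, and view all the overlays. Trust rapid decorrelation only if it remains in tracks that show no skips.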